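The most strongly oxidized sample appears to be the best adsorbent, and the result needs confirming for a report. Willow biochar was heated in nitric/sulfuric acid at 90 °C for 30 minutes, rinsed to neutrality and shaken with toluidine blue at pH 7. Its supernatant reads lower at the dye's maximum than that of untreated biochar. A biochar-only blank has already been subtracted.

**Possible cause.** Harshly oxidized biochar can keep releasing brown matter after rinsing. This seems to bind dissolved dye, displacing its peak roughly 35 nm to the red and probably exaggerating uptake. The blank accounts only for the brown color.

**Check.** Withhold the percentage for now. Shake the solid in plain pH 7 buffer at the assay dose and time, then centrifuge. Scan this extract, the test supernatant and dye alone. With the extract subtracted, the test band should have the position and shape of the dye-only band, within replicate variation. As an added precaution, see whether known dye additions to the solid-free extract match buffer standards after blank correction.

**Action.** If everything agrees, use 100 × (C0 − Cf)/C0, with C0 the control concentration and Cf the remaining concentration. If the peak has moved, report the shift and leaching, and list the sample as unranked and unquantifiable by this assay. Do not switch to the new maximum, since bound dye may absorb differently. Use separately validated chromatography, or oxidize more gently and retest.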